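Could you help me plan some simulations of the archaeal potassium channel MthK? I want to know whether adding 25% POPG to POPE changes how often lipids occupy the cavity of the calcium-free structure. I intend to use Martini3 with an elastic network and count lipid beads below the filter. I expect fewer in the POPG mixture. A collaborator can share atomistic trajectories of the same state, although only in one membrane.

A quick comparison could present a POPG effect as general when it holds only in a water-filled cavity. That happens with other lipids in calcium-free Aplysia BK with intersubunit elastic bonds. Its pore usually dewets atomistically but stays wet in Martini3, and drying it lets in far more lipid while nearly abolishing the membrane difference. For MthK, this is a reason to check.

Start in your collaborator's membrane and count water and lipid in the same cavity volume at both resolutions, multiplying beads by roughly four. If both pores stay wet, keep your plan.

If only the atomistic pore dries, your best bet is to add a water-excluded version of each membrane. Remove cavity water and apply an inverted spherical flat-bottomed restraint to water, centred on a pore-lining backbone ring. Begin with a 1.1 nm radius and tune it and the force constant to dry the cavity alone. Use matching backbone restraints, confirm that the sphere stays aligned, and gather tens of microseconds per condition over independent replicas.

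Forced drying might mask a real preference, so give the POPG effect for each hydration state separately. Make the water comparison your first job.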